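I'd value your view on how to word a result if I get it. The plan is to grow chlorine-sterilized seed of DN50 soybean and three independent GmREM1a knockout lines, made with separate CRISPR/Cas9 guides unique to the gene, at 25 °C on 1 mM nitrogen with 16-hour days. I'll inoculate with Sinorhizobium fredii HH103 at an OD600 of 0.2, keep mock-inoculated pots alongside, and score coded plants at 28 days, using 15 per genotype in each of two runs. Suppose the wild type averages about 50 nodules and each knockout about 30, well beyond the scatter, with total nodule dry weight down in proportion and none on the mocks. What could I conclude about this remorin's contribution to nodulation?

Cas9 cuts where its guide pairs with the DNA, and it occasionally cuts at near matches, so each guide brings its own possible off-target sites. Transformation and regeneration can add insertions and other mutations, but these also differ between independent lines. With only one knockout, I would wonder whether such a change had reduced nodulation. Here, three separate guides unique to the gene would each have to be accompanied by unrelated damage that happened to lower nodule number by the same amount. That is very unlikely, and loss of GmREM1a is the straightforward explanation for what they share.

As for the size of the effect, going from 50 nodules to 30 is a reduction of about 40%. Total dry weight falls in proportion, so average weight per nodule is roughly unchanged, and the plants are not compensating with larger nodules. The clean mocks argue against stray rhizobia, while coded scoring and two runs make the comparison dependable.

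So you could conclude that this remorin promotes nodulation, although nodules can still form without it. I would write: "GmREM1a is required for full nodulation of DN50 soybean by Sinorhizobium fredii HH103 under the conditions tested. Three independent knockout lines each formed approximately 40% fewer nodules than the wild type at 28 days after inoculation, with a proportional reduction in total nodule dry weight."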